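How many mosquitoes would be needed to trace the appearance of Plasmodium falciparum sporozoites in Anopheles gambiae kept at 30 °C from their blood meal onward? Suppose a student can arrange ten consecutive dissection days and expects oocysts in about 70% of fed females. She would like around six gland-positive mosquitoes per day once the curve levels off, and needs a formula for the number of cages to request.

A mosquito is gland-positive on day t only if three things hold. It acquired oocysts, with probability O. Its infection is one that eventually reaches the glands, with conditional probability C. Finally, that arrival has already happened, with conditional probability F(t).

With equal survival in infected and uninfected females, positives among n dissections are therefore binomial with probability O × C × F(t). At the plateau F(t) is one, so expecting k positives requires n = k/(O × C).

The obvious calculation sets C to one and gives 6/0.7, or about nine mosquitoes daily. That works at moderate temperatures. Above 28 °C, however, C drops sharply in a laboratory pairing of these species, reaching about 1/7 at 30 °C. Using that as a provisional budget figure gives n = 6/(0.7 × 1/7) = 60.

Glands alone reveal only the product O × C. Counting midguts at the oocyst peak supplies O, so a joint fit can estimate her own C separately from timing.

She should request enough cages for 600 gland dissections and about 50 midguts, plus spares for deaths and a late plateau.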